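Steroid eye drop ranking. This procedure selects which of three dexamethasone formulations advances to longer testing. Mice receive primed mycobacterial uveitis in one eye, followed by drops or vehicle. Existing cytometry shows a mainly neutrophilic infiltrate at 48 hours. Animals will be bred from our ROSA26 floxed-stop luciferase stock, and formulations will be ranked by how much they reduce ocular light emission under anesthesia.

1. Breed the cohort with LysM-Cre. The more neutrophil-specific S100A8-Cre can leave diseased and healthy eyes indistinguishable in living mice, giving the drops no measurable signal to reduce.
2. Score each session as (diseased eye flux − opposite eye flux) / head fur flux, because background is bright and shifts between sessions.
3. Before ranking formulations, verify that vehicle-treated uveitis scores above baseline and sham injection, since support for this driver is limited.
4. Confirm neutrophil suppression by cytometry, because LysM also reports other myeloid cells.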